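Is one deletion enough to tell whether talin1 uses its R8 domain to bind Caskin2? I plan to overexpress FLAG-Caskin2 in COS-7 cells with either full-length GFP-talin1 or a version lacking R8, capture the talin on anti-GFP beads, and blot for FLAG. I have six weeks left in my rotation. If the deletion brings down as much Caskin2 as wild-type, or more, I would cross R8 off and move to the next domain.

Best answer: You would be crossing off a real site. With these proteins overexpressed in COS-7 cells, deleting R8 raises Caskin2 recovery above the weak wild-type level, although R8 binds Caskin2 directly. The reason is unsettled.

Use GFP alone, wild-type talin1 and the deletion as baits in one pulldown. Pair each with normal Caskin2 and with Caskin2 lacking its talin-binding motif, residues 1183–1202. Confirm similar Caskin2 inputs, then divide each recovered FLAG signal by its captured GFP signal.

A gain that disappears after division came from bait amount, so interpret the corrected value. A loss supports a contribution from R8. If the deletion also recovers the motif mutant, suspect stickiness or a second interface. If it keeps or gains binding that needs the motif, retain R8 as a candidate and test fragments from elsewhere too, since two other talin regions also recover Caskin2.

Spend your remaining weeks on purified, unmutated R8 with purified normal and motif-deleted Caskin2. Call R8 a direct site if it binds only the normal version.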